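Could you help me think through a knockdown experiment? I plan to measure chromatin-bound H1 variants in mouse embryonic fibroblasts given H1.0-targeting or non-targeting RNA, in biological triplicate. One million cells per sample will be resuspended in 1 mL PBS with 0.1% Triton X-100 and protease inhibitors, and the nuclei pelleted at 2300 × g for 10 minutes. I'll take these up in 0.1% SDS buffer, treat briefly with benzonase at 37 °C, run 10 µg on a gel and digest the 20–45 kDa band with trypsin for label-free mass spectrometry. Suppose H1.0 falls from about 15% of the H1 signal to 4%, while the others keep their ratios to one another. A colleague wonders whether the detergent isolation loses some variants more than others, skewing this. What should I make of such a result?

Mild detergent isolation of nuclei was developed for ordinary mammalian cells and tissues. It relies on the plasma membrane dissolving readily, the nuclei staying intact enough to pellet, and the proteins of interest remaining bound at the salt concentration used. Cultured fibroblasts meet these conditions. H1 binds chromatin largely electrostatically, which nonionic Triton does little to disturb, and bulk extraction needs roughly 0.4 to 0.6 M salt, well above the 0.15 M in PBS.

Selective loss is still conceivable, because H1 exchanges on chromatin and the variants differ in affinity. However, a fixed recovery difference would affect both groups, shifting the starting percentages while largely cancelling in the comparison. Here, the ratio of H1.0 to the other variants falls from 15:85 to 4:96, or about fourfold. An artefact would need to cut H1.0 recovery by three quarters in knockdown cells alone, while leaving the other variants' ratios untouched. That is implausible, especially as H1.0 is a relatively tight binder.

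A second limit is that shares cannot reveal a uniform rise in the remaining variants. An increase of about 13% would fully replace the lost H1.0 without altering their ratios. This affects claims about total H1, but leaves the evidence for knockdown intact.

The result should be read as a real, selective depletion of chromatin-bound H1.0, by roughly 75% relative to the other variants, with no detectable redistribution among them. The isolation is suitable as planned. Normalisation to core histones would be needed only for a further claim about total H1 per nucleosome.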